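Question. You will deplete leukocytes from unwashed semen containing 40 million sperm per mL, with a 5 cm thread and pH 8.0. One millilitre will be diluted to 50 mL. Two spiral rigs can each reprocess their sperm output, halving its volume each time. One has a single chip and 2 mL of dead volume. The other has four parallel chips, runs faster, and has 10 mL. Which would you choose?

Model answer. Speed is being traded against the number of cycles available for a crude sample. If early cycles are spent making the sample separable, losing the late ones can mean losing nearly all the benefit.

The parallel rig permits two passes, leaving 12.5 mL, since a third would fall below its dead volume. With semen this stringy, most leukocyte-sized particles initially exit alongside normally focused sperm, probably because residual gel occupies the inner wall. That rig could therefore give an excellent yield of badly contaminated sperm.

Choose the single chip. The opening one or two passes chiefly condition viscous semen, even at this dilution, so purification depends on having room for more. Four passes leave about 3 mL, which this rig can handle. Use the washed-cell flow rate and discard every inner output. In a test run, add fluorescent 10-µm beads, count them and the sperm after each pass, and check that the bead stream regains the inner wall.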